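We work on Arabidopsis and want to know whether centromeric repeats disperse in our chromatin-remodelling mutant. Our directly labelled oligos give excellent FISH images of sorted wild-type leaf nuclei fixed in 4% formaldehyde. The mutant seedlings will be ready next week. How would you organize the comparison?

Test fixation in the mutant before committing your seedlings. Formaldehyde can suppress even a repeat's signal in one genotype while sparing another. Fix both at 0.1%, 0.3%, 1% and your current 4%, keeping time and temperature equal. Count the fraction of intact nuclei labelled, including diffuse signals, and use one concentration giving high, comparable detection, preserved outlines and the normal wild-type pattern. The case for 0.1% rests on one Marchantia repeat, and your oligos may tolerate more, so let this pilot decide.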